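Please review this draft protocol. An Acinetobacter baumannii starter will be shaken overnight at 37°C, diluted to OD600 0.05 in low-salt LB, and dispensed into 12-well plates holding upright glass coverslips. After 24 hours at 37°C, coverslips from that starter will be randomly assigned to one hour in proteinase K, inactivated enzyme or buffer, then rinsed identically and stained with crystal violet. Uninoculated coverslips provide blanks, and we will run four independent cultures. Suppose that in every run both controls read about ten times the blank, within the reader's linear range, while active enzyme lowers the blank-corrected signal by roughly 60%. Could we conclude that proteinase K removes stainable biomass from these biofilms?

I want to see whether anything besides enzyme activity could produce this drop. An hour in fresh liquid followed by rinsing can detach biofilm, particularly the band at the air–liquid interface of an upright coverslip. The buffer control experiences the same handling, though, and random assignment within each starter prevents stronger biofilms from being systematically placed in one arm.

The enzyme preparation also adds protein and possibly salts or stabilisers, which might loosen cells or alter dye binding. The inactivated preparation carries those too. Inactivation could itself introduce an artefact, through aggregated protein or an inhibitor's solvent, but that control reads the same as buffer, so neither has an appreciable effect here. Substantial residual activity would likewise have pulled it below the buffer value.

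Crystal violet binds glass and medium residues as well as biofilm. If I call the blank one unit, the controls read ten, or nine after correction. A 60% reduction leaves 3.6 corrected units, a loss of 5.4. Even stripping away the entire background could account for only one unit, and the readings are within the linear range. Seeing this in four independent cultures makes a chance difference between coverslips an unconvincing explanation.

Proteolysis could release whole cells, digest matrix proteins, or remove material that binds the dye particularly well. Crystal violet cannot separate these, but all are losses of stainable material, which is all the proposed conclusion claims. It would not establish killing, a 60% fall in dry mass, or a matrix that is 60% protein. Because treatment follows 24 hours of growth and lasts only an hour, suppressed growth is also an implausible explanation for so large a difference.

I see little risk of an artefact in the result described. I would run the protocol as drafted and, given those readings, conclude that proteinase K removes stainable biomass from these biofilms under these conditions.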